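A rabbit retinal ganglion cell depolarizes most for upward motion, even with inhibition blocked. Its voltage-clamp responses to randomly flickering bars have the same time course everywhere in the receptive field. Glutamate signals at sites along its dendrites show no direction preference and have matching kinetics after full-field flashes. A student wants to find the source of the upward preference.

**1. Do these observations show that the inputs are interchangeable?**

No. Flashes do not measure field shape, and the clamped current adds overlapping inputs together. Differences in size, orientation or surround could escape both tests while supplying nearly as much selectivity as differences in kinetics.

**2. Which experiment deserves most of the effort?**

The student should obtain a space-time map for each small release site. She should present independent black or white bars at several orientations until split-half maps match, averaging after onset in 20 ms bins. She then regresses half-maximum width, orientation, surround properties and central kinetics against position along the upward axis, allowing for cell and animal.

**3. Suppose fields widen toward the exit of upward motion. How can she test that explanation?**

Motion responses should lengthen toward that side, and the summed fitted inputs should predict withheld responses at several speeds. Equalizing widths should then reduce ΣR(θ)cos(θ)/ΣR(θ), where R is peak response and θ is the angle from upward. This check matters because the mechanism's support comes from simulations.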